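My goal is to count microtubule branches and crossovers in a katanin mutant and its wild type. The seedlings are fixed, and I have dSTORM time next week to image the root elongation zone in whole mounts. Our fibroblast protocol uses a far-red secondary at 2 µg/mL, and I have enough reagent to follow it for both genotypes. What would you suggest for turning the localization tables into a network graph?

A graph needs traceable filaments, and your fibroblast dose may give none. Illumination penetrates deeper in roots, lighting up defocused dye, while heavily labeled junctions produce simultaneous blinks that confuse fitting.

With primary held near 1 µg/mL, dilute the secondary through 0.4, 0.1, 0.04 and 0.02 µg/mal equivalents in buffer. Expect to settle near 0.04-0.1 µg/mL. Take the sharpest condition without gaps, since gaps become false endpoints. This range has not suited every laboratory, so confirm it on spare seedlings. Only then skeletonize the images and count junctions per unit filament length.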